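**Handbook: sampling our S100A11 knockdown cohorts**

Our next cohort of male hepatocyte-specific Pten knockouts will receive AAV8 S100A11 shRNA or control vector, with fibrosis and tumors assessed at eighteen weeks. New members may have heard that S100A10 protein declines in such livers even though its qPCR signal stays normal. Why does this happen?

The protein partly disappears within a month while its mRNA persists, which makes a step after transcription the likely source. The trigger may be a gradual reaction to S100A11 depletion, or it may be the hairpin acting on something unintended.

1. Blot both proteins and measure both mRNAs in seven or eight livers per group. Three-day hepatocyte cultures are no substitute, because S100A10 stays intact in them.
2. Sample at one month and eighteen weeks, as knockdown can wane.
3. If S100A10 is down, try an independent hairpin. Keep it only if it spares S100A10 at equal S100A11 suppression.
4. If the decline recurs, restore S100A10 during knockdown. Silencing it lessens diet-induced fibrosis and yields more tumors in fatty liver, so its decline could be adding to a fibrosis benefit or offsetting a reduction in tumor number.
5. Alongside that restoration, knock down S100A10 alone. Findings on steatosis point in opposite directions between labs, so we need our own.

Until S100A10 is shown to be normal, write up every outcome as a result of the treatment.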